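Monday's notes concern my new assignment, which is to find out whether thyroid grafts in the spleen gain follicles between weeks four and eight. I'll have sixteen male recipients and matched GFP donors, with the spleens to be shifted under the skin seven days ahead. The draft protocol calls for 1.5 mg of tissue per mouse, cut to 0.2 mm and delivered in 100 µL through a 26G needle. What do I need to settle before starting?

That draft could leave me with nothing to count at either time point. Thyroid minced that small and injected through that gauge is lost from the spleen inside a month, whereas 0.5–0.7 mm chunks through larger needles stay, with their follicles intact. Whether the cutting or the delivery does the harm is unsettled, so I'll change both.

I can keep the 1.5 mg and the 100 µL, using 0.75% hyaluronic acid as the carrier. If a 20G needle causes bleeding, my first fallback is 0.5 mm with 23G. For both harvests, I'll take serial sections, tally intact follicles every 50–75 µm, and note any necrosis.

Since findings vary between labs, I should also request extra mice to see what happens here. They'll receive matching masses of 0.2 or 0.7 mm tissue, all by 20G. Some will be examined after one day to establish that it got in, and the rest will be scored at week four.

The sixteen time-course animals will get 0.7 mm pieces through a 20G needle.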